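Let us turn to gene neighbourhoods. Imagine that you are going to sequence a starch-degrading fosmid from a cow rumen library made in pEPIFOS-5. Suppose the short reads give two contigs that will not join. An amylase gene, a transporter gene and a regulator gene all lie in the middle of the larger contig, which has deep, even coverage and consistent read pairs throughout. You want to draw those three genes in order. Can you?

Think back to when a fosmid map can mislead us. A clone from this sort of library can be one circle with two inserts, held apart by two full copies of the vector. Its contigs may add up to an ordinary insert length of just over 30 kb. So whenever we want to say that a gene on one contig neighbours a gene on another, or shares its source organism, we first resolve the circle with long reads and leave the vector in the assembly.

Now look at where our three genes sit. They are all inside the same well-supported contig. Overlapping reads already connect the amylase to the transporter and the transporter to the regulator. Whether the smaller contig is the rest of this insert or a different insert altogether, it cannot change that order.

We therefore need no further sequencing for this question. Call the genes, check their annotations, and note their directions and spacing. Then draw the three-gene neighbourhood from the larger contig, using the short reads you have.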